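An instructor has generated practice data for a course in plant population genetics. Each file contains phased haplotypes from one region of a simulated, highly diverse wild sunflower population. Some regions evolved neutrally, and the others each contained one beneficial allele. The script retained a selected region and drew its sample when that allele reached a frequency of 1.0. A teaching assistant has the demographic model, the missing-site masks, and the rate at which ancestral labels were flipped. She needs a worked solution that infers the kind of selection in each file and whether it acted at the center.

The right classes follow from the ways a file can be produced.

Start with origin. An allele rising from one copy carries one background with it, giving a hard sweep. An allele already present on several backgrounds can preserve several, giving a soft sweep.

Next consider position. Recombination weakens hitchhiking with distance, so a central target produces a roughly symmetric footprint, whereas an off-center target produces a lopsided one. The latter is labeled linked.

Finally consider stage. If a hard sweep is sampled midway, its center contains a common haplotype mixed with varied noncarriers. The flank of a finished sweep looks similar, so a model that knows only finished sweeps tends to answer linked. Where that can happen, both stages need training classes. Support for this effect is mixed, and anyone moving on to field samples should test it with simulated unfinished sweeps.

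Including neutrality, the count is therefore:

Classes = 1 + (origins × positions × stages).

Two stages would give nine. This script samples selected regions only at frequency 1.0, so there is one stage, and 1 + (2 × 2 × 1) = 5. The standard classifier covers every file.

To build it, generate roughly 2,000 examples apiece of neutral, hard, soft, hard-linked, and soft-linked regions under the instructor's model and stopping rule. Divide each into 11 subwindows, placing direct targets in the sixth and linked targets randomly among the other ten. Copy the masks and label-flipping rate so that training data share the files' imperfections.

Calculate diversity, frequency-spectrum, linkage, and haplotype summaries. Since position is read from shape, normalize each across subwindows. Stack related statistics together and fit a convolutional network. Tabulate true against predicted classes on fresh simulations, then label the course files and attach that table to the solution.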